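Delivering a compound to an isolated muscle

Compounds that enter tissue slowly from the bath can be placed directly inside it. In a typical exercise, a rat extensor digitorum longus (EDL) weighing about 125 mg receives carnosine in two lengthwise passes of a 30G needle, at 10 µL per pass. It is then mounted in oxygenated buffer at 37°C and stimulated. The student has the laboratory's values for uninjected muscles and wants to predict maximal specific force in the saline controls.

Multiply the uninjected value by about 0.7. The needle's share of the cross-section suggests a loss of only a few percent, but two passes cost roughly 30% even when nothing is delivered. The 20 µL of saline adds no detectable loss. Judge carnosine against saline controls with identical passes, and test at 100–200 Hz, because twitches can look normal in a punctured muscle. This factor rests on limited evidence, so pilot untreated, needle-only and saline groups with equal handling times, then substitute your own saline-to-untreated ratio.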